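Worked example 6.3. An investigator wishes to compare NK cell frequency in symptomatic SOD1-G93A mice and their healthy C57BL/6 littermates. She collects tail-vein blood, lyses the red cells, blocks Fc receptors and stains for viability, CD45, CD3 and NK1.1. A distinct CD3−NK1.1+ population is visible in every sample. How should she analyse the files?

The meaning of an NK1.1 gate depends on which other cells are in the tube. In spinal cord from symptomatic mice of this strain, microglia and CD45-high F4/80+ myeloid cells may be positive too, and increased microglial Klrb1c suggests that the expression is authentic. An enlarged gate there cannot be equated with more NK cells or other innate lymphocytes. Not all laboratories agree, so anyone studying cord should check against CX3CR1, F4/80 and NKp46.

These samples, however, are blood. They contain no microglia or cord macrophages, and the difficulty has not been shown in the circulation. The standard definition is appropriate, and her panel is sufficient.

She should select live CD45+ singlets, draw a lymphocyte gate by scatter and identify CD3−NK1.1+ events, leaving out the CD3+NK1.1+ presumptive NKT cells. NK frequency is 100 times the NK event count divided by the live CD45+ event count. She then compares genotypes with each mouse as one observation, and reports the difference in circulating NK cell frequency with its confidence interval.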